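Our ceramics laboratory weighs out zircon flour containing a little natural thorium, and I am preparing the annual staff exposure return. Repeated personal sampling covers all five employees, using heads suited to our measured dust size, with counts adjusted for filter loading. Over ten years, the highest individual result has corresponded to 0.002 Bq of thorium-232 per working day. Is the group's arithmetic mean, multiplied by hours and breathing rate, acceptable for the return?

Yes, it is. Group air estimates need an independent urine or lung check when people are substantially exposed, because a severalfold underestimate could then matter. The deciding fact here is your maximum of 0.002 Bq a day, which would remain tiny even if multiplied several times. Years at that level would give roughly 0.0004 mBq/day in urine and 0.04 Bq in the lungs, both below detection, so testing would tell you nothing about workplace intake. Corrected air sampling is the preferred method at such levels. Submit the group estimate, using 1.2 m³/h for bench work.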